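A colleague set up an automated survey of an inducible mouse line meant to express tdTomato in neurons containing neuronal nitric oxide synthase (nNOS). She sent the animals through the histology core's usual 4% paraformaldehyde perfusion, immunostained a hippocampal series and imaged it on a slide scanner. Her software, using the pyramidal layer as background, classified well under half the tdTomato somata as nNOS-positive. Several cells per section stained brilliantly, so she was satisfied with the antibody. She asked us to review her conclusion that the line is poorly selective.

The conclusion is premature, chiefly because of the perfusion. Paraformaldehyde at 4% can obscure nNOS in around half the somata that would otherwise stain, and no classifier can count antibody that never bound. The brilliant cells show only that strong expressers remain detectable.

She should collect new tissue directly into 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Asking the core for a shorter post-fix is no dependable substitute. Timing is not established, so she should test one, two and four hours at 4°C and take the shortest that preserves tdTomato and anatomy across the block. After prompt washing and cryoprotection, she can stain 50 µm frozen sections beside 4% sections to see the effect in her own line.

The analysis also needs changing. Lightly fixed pyramidal cells show real nNOS, so using them as background would discard true positives. She should verify the scanner's calls in thin confocal planes, then compute 100 × double-labeled somata / all tdTomato somata per mouse, noting the fixation. Even that is a floor, since soma outlines miss staining confined to processes.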